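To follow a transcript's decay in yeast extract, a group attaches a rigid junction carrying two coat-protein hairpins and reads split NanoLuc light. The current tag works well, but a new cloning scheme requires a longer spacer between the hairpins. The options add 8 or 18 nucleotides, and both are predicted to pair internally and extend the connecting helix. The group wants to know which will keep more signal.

Light requires the two bound enzyme halves to meet. Each intervening base pair turns one by 33 degrees, and each new pair consumes two spacer nucleotides. For N added nucleotides, rotation is therefore about (N/2) × 33 degrees, half the obvious estimate.

Eight gives about 130 degrees, approaching a half turn, which can extinguish light despite flexible linkers. Eighteen gives nearly 300, approaching realignment, where extra distance only weakens it. Choose 18. The conversion is inferred from one scaffold family, so confirm the dip and recovery across at least 20 added nucleotides.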